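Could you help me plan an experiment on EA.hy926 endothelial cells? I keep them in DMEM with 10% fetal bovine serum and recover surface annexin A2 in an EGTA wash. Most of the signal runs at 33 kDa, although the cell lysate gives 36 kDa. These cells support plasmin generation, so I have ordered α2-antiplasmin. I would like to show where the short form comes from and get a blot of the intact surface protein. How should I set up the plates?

Order chymostatin as well. With serum present, your short form may come mainly from a chymotrypsin-like protease, while plasmin produces a fragment so close in size that the two look like one band. α2-antiplasmin alone could leave that band nearly unchanged even while fully blocking plasmin.

Set up two plates. Leave one unstripped, and treat the other with 10 mM EGTA in calcium- and magnesium-free Hank's solution at 4°C for 20 minutes. The stripped plate follows newly arriving protein and should reveal plasmin's role more clearly.

On each plate, include plain medium, 0.66 µM α2-antiplasmin, 30 µM chymostatin, and the two combined. The combined wells are the ones most likely to give you intact protein. Keep your normal serum, have the inhibitors present from the first minute, and add the chymostatin fresh because it is unstable in water. Cells are reported to tolerate 24 hours of this.

Collect the medium, then elute with EGTA. Run a gel that spreads out 30–36 kDa, include stripped-cell lysate as your intact standard, and detect with a C-terminal antibody so that clipped forms remain visible.

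Look beyond band intensity. Sharpening with α2-antiplasmin, or a slight upward shift with chymostatin, suggests that one product has gone and another remains. Chymostatin alone may also bring out a band near 31 kDa. You are aiming for barely any signal beneath 36 kDa with the pair.

Finish with two checks. Measure cleavage of a chromogenic chymotrypsin substrate by your serum and any supplement, and do not dismiss a low reading. Then blot membranes from the medium, clearing it at 2,000×g for 5 minutes and pelleting at 17,000×g for 30 minutes, because plasmin inhibitors can increase annexin A2 shedding.

Word your conclusion cautiously. The evidence behind this is qualitative and limited to one line, and inhibitors cannot name the enzyme or prove that serum supplied it. Rerun the comparison with new serum lots, cell types or serum-free medium.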